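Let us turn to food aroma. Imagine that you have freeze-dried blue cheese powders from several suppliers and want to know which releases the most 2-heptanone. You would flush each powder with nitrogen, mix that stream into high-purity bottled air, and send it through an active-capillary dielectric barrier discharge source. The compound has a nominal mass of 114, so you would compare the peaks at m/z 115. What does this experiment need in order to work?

Small ketones stay mainly intact in this source when the gas is humid, but mostly shatter when it is very dry. The probable culprit is N₂H⁺, which hands over its proton with a large release of energy. Your bottled gases could therefore leave little at 115, however rich the powder. So pass the air through pure water, 850 sccm out of roughly 1100 altogether, and give it eight minutes or more. Instruments may differ, so see that a heptanone standard gives mainly 115 on yours. Then compare every powder at that same humidity.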